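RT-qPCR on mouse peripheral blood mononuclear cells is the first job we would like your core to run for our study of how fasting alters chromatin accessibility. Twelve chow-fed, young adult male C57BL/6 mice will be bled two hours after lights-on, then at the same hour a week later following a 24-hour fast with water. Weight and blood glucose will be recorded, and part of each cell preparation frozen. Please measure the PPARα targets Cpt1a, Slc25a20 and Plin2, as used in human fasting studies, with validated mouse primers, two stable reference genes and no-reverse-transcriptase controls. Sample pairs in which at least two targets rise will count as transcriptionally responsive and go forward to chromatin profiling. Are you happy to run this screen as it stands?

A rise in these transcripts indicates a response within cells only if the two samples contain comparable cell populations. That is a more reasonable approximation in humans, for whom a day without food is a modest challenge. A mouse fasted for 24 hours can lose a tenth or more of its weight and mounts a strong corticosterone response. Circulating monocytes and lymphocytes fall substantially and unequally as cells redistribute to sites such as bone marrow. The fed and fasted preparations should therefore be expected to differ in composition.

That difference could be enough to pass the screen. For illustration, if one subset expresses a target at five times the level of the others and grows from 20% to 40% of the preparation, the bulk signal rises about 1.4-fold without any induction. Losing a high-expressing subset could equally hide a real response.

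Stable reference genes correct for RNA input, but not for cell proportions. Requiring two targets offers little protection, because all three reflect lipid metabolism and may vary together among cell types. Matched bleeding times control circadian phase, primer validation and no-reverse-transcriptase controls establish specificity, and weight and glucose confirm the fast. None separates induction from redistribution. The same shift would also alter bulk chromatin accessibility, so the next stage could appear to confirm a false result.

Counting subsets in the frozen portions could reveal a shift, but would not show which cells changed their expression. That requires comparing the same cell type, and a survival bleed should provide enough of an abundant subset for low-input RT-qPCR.

Sorting would rescue the screen, however, only if fasting actually raises these transcripts in mouse blood cells. The panel's credentials are human, and the differences between the species just considered are a warning against assuming that it transfers. Should two targets fail to rise, the rule would exclude well-fasted animals however pure the preparation.

Argument can identify that possibility but cannot supply the direction of change, which is known only by observation. Mouse mononuclear cells tend to lower Plin2 after a 24-hour fast, with no clear gain in Cpt1a or Slc25a20. Their response is more apparent as reduced Srebf1, Insig1 and Scd1. This pattern has a narrow evidence base, is not found by every group and has no established cause. It also cannot be assumed to hold in a sorted subset.

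The requirement for two rising targets should therefore be removed, with weight loss and reduced glucose determining which pairs proceed. Before any transcript is used to label a sample responsive, assay both sets of genes in several unsorted pairs to establish how they behave in this colony. Consistent repression of the SREBP-1 set would support a response in the preparation as a whole, although it would not distinguish regulation from redistribution.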